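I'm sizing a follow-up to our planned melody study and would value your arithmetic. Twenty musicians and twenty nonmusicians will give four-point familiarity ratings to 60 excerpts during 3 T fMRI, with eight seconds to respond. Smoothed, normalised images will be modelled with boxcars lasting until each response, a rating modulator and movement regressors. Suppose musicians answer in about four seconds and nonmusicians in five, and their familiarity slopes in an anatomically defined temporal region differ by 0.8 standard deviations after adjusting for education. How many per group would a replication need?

The obvious calculation treats this as a two-group comparison with d = 0.8. For 80% power at a two-sided alpha of 0.05, the approximation is 2 × (1.96 + 0.84)² / 0.8², or about 25, which becomes 26 per group with the t distribution. For 90% power it is 34. One anatomically defined region means no voxelwise correction and no inflation from picking a peak.

What could undo that is the one-second difference in response time. Longer processing produces more BOLD signal, and if familiar tunes are answered faster, a model with fixed-length events could mistake duration for familiarity. But your boxcars end at each response, so a five-second trial already predicts more signal than a four-second one. That applies trial by trial, within both groups, and the modulator estimates how activity varies with familiarity beyond it. Your contrast also compares slopes within people, so a general slowing does not simply add to the group difference.

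Could some scaling remain if the region's activity doesn't track the boxcar? Four seconds against five might rescale slopes by roughly 20 to 25%. To produce 0.8 standard deviations that way, the average slope would need to be roughly three to four between-person standard deviations from zero, which would be exceptionally strong for a rating modulator. I wouldn't discount the effect for timing.

There is the usual imprecision of an estimate from twenty per group, with a 95% interval of roughly 0.15 to 1.45. If you also want to detect an effect as small as 0.6, you would need 45 per group.

For the effect you describe, the straightforward arithmetic holds. Keep the same model and education adjustment, and plan on 26 usable participants per group, recruiting about 30 to cover movement losses, or 34 usable and about 38 recruited for 90% power.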